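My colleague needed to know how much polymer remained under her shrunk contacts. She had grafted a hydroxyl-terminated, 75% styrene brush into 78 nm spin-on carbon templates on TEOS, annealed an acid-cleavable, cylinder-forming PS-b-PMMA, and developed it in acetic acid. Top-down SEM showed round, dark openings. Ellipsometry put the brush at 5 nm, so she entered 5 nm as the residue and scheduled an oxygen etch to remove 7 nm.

Her estimate could be about ten times too low. It assumes that the cylinder reaches the brush, which neither measurement shows.

A brush that makes carbon favor PS can leave TEOS favoring PMMA. That sounds helpful for anchoring the cylinder, but inside PS-wetting walls, the floor takes a PMMA coating of its own. The PS halves of those chains collect above it, and the cylinder ends on a plug that acetic acid cannot remove.

Before etching, she should obtain a TEM cross section of developed contacts and measure from the bottom of the opening to the oxide. To establish the cause, she should anneal a lamellar PS-b-PMMA film of 1.25 periods on both materials, brushed and unbrushed. With PS on top, islands on brushed carbon and holes on brushed TEOS, matching bare oxide, identify the troublesome pairing.

The directional oxygen time should then be the measured residue divided by the in-hole rate, plus overetch. If enough mask survives, even a thick plug can allow good transfer. She can confirm opening and diameter after the oxide etch and strip.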